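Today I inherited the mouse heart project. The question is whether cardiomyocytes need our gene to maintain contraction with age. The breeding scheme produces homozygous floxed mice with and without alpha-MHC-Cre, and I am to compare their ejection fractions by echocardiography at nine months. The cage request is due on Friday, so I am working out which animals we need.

I need Cre-positive mice without floxed alleles in this first cohort. Some cardiac Cre lines weaken ageing hearts by themselves, so normal floxed-only mice could make a Cre effect look like a gene requirement. I will match background, age, sex and Cre dosage, scan all three groups together, and measure the knockout's deficit against whichever control performs worse. If Cre alone causes much of the decline, I will change lines. Secondary experiments can give up their cages, because adding this group afterwards would cost at least another nine months.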